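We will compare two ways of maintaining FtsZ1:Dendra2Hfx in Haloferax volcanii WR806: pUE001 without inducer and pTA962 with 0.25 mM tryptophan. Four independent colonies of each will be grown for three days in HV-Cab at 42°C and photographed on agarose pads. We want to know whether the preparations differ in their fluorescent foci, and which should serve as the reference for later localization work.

The comparison will rest on brightness and persistence as well as frequency. Most stationary cells have foci under both conditions, so frequency alone would suggest equivalence. Yet uninduced pUE001 cells contain several small spots, whereas induced pTA962 cells typically contain one large focus about tenfold brighter.

1. The pUE001 cultures will receive no tryptophan at any stage, because the plasmid's trpA restores its synthesis. Their medium will contain 0.45 mM uracil and 0.16 mM thymidine.
2. Each stationary culture will be diluted into fresh medium matching its preculture and imaged at 0, 12 and 18 hours. The dim spots disappear within 12 hours, while about half of induced pTA962 cells can be expected to have foci at the last time point.
3. Illumination, exposure and gain will be chosen to detect dim spots without saturating bright ones, and then held constant. Plasmid-free WR806, given the supplements it requires, will define background.
4. For every culture and time, we will report spots per cell, spot size and background-corrected brightness beside the fraction of cells with foci. Each colony will count as one replicate.
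5. Normal midcell rings will be counted separately. Regrowth costs signal, so faint rings are the expected appearance of pUE001 cells at 18 hours.

Plasmid and induction change together in this design. Bright foci might reflect overproduction under constant induction or might depend on the higher-output pTA962 system, and whether they are aggregates is untested. We will therefore describe differences between the preparations without assigning a mechanism.

The choice of reference holds under either explanation. Later localization work will use pUE001 cells kept free of tryptophan and regrown for 12 to 18 hours.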